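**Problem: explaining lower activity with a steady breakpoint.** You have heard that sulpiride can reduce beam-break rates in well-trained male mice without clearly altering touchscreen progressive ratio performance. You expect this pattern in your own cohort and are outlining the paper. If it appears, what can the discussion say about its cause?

**Solution.** State the pattern firmly and offer the causes as possibilities. Extensively trained, cued actions may resist dopamine blockade while spontaneous movement remains vulnerable. Alternatively, beam rates may reflect pace, whereas a mildly slowed mouse can still reach its usual breakpoint. The pattern itself establishes neither account.

Show per-animal percentage changes from vehicle for each beam rate, breakpoint and the latencies, with confidence intervals on the means. Write that activity fell with no detected change in performance at your dose and delay, then give both explanations using "may".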